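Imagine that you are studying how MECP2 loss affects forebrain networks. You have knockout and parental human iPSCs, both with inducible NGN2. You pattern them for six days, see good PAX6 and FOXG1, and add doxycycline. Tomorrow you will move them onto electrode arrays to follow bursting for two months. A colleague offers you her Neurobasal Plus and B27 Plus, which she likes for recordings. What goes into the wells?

Thank her, and save those bottles for next week. Tomorrow you use plain Neurobasal and B27 without vitamin A, along with your normal plating additives. Keep every feed free of retinoids until day seven. Then change to Plus and replace half every four or five days.

Why wait, when your progenitors looked right? You did well to pattern before induction, which can lift FOXG1 around a hundredfold over NGN2 alone. But a newborn neuron can still change its address. Give it Plus immediately and HOXA1 climbs while TBR1 drops. Your electrodes will pick up spikes regardless, and you could spend two months studying MECP2 in the wrong kind of neuron. Wait a week, and you get the activity benefit with little change in expression.

We suspect retinoids, though that has not been proved, and we do not know that seven days is the best possible interval. So plate spare wells with early Plus, late Plus and none. After a fortnight, your late wells should resemble the untreated ones, rich in FOXG1 and TBR1 and low in HOXA1.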